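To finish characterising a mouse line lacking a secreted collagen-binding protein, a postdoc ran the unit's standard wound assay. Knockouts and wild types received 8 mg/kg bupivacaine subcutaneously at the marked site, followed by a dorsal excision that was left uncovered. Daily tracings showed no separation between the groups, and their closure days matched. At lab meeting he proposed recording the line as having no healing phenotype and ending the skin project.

Ending the project would be premature, because the assay included a drug that can hide this phenotype. Local bupivacaine may cost wild types their fast start, leaving both genotypes equally slow for days. Matching closure dates offer no reassurance, as wounds can catch up. The record should read "no difference detected with local bupivacaine; masking possible; gene's role unresolved".

The decisive step is to repeat the comparison with saline. Published experience is mixed, so he should include concurrent bupivacaine arms to test the effect in this line, randomising within genotype. All animals need the same vet-approved alternative analgesia, which may have its own influence on healing.

For each mouse, he should divide areas by the starting area and sum the daily trapezoids, [f(t) + f(t+1)]/2, up to day 5. With D as the knockout mean minus the wild-type mean, the quantity to power for and report with an interval is D(saline) − D(drug).

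If bupivacaine slows wild types and shrinks D, masking is indicated. Any deficit should then be confirmed by applying the missing protein and vehicle to paired knockout wounds.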